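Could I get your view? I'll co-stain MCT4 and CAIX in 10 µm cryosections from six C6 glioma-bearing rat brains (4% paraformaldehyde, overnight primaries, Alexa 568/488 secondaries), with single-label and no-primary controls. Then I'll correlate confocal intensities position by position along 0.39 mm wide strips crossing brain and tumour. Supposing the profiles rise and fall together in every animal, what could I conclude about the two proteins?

Both proteins start in cell membranes, and paraformaldehyde should retain them through sectioning and washing. Where tissue tears or necrotic material falls away, however, both disappear together, and where cells are packed tightly, both have more membrane to occupy. This could produce shared fluctuations without any change in expression per cell. Holes are easy to mask, and density would explain the whole pattern only if a nuclear or general membrane stain showed similar peaks of comparable relative size.

Next, the proteins become antibody signals and then photons. Bleed-through, secondary antibody binding to rat IgG in leaky tumour, or autofluorescence could put one pattern into both channels. To drive the correlation, these would have to supply much of the signal variation, which your single-label and no-primary controls would reveal at matched settings. If those are clean and the primaries are specific, I would set this aside.

Finally, the images become profiles. Averaging across 0.39 mm pools dozens of cell widths, leaving behind which cell carried which protein. It also combines brain and tumour, so a large step in both signals at the boundary could give a high coefficient by itself. Calculating the correlation within viable tumour separately distinguishes that step from matching local peaks and troughs.

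With profiles that repeatedly rise and fall together in all six rats, you can conclude that MCT4 and CAIX are regionally co-distributed. If that holds within tumour and beyond cell density, the likeliest explanation is a shared response to the local environment, consistent with both being HIF-1 targets. It would not establish hypoxia itself, expression in the same cells, physical association or functional cooperation.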